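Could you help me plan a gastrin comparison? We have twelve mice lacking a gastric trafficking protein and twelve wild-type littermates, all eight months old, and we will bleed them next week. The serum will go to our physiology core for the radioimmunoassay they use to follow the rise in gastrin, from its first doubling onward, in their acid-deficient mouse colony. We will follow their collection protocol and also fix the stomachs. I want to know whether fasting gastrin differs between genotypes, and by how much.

You can run this as an ordinary two-group comparison. Gastrin results need extra proof when the assay has never been shown to detect an elevation in mice. A human ELISA, for example, can give a good standard curve yet miss high mouse gastrin. Your core's assay already detects modest rises in mouse serum collected the same way, so you need no separate validation experiment.

1. Fast all the mice for the same period, and bleed them at a similar time of day, alternating genotypes.

2. Put the blood on ice immediately, separate it cold and store serum aliquots at −80 °C. Keep one aliquot per mouse unthawed.

3. Submit coded samples to be run in duplicate in one batch, with the core's routine high and normal controls. Apply its usual acceptance limits, and dilute and repeat any sample above the working range.

4. Average the duplicates and take the natural logarithm, giving one value per mouse.

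5. Calculate d, the mutant mean minus the wild-type mean on that scale. Its standard error is SE = √(s₁²/12 + s₂²/12), where s₁ and s₂ are the standard deviations of the logged values in each group.

6. Report the fold change as exp(d), with a 95% interval of exp(d ± t × SE), taking t from the Welch degrees of freedom.

7. Count parietal cells per gland at matched sites in the fixed stomachs, so that you can interpret the hormone alongside the tissue.

If the routine controls pass, take the estimate at face value. An interval wholly above one supports raised gastrin, a narrow interval around one argues against a large change, and a wide interval leaves the question open. State that the conclusion applies at eight months, since gastric phenotypes can change with age.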